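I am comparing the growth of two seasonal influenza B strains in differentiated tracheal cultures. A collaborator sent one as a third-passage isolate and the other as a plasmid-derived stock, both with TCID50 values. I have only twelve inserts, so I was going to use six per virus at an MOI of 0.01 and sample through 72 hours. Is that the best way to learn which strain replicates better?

Infecting only at 0.01 is customary, but it confounds strain with stock, because defective particles from passage can still suppress growth at that dose. Put three inserts per virus at 0.001 and three at 0.1 instead. Choose 0.001 in advance as your deciding comparison, and verify that all those inserts become infected, since this starting dose rests on sparse evidence. A shortfall at both doses before titers level off supports a real difference. A shortfall only at 0.1 probably comes from the preparation, which you can check by requesting an independent stock.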